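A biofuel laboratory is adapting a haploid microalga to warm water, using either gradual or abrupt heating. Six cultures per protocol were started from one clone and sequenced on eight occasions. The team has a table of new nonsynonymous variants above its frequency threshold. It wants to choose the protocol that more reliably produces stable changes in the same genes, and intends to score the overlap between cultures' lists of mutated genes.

1. Some variants in serial sequencing appear only once, because they die out or were miscalled. How does this affect overlap?

Their genes, when unshared, dilute J = shared genes / genes in either culture. For example, six shared genes out of twelve give 0.50, but twelve additional private genes reduce this to 0.25 with the stable changes untouched. Brief spikes pass frequency thresholds, and chance overlap is far too small for its subtraction to compensate.

2. What should the team calculate?

It should first count each mutation's detections within each culture, then build gene sets from all mutations and from those found on at least two occasions. For both versions, it should report the difference between protocols in mean J, tested by permuting culture labels. It should also try restoring high-frequency variants new to the eighth sample.

3. How should the outcome guide the choice?

The repeatedly detected mutations should guide it, although persistence does not prove selection. If a protocol's disadvantage fades after filtering and it had more transient-only genes, those probably explained the gap. The team should check whether their numbers also follow read depth or batch.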